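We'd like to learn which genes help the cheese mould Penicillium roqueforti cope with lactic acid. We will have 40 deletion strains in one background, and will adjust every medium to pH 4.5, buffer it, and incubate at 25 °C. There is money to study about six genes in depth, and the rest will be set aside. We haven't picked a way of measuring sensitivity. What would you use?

Most people would first worry about confusing the acid's effect with a change in pH, but your matched, buffered media take care of that.

My concern is that a many-sided ability is about to be reduced to a single decision. An organism can start well and continue badly, or cope in one environment and fail in another. Selecting on one measurement favours the defects it happens to display, and makes the others look nonexistent.

Your likely shortcut would be a day or two of absorbance readings. That might exclude genes needed for mycelium to keep advancing across an acidic surface. The precedent comes from Neurospora, where a deletion can look normal in furfural-containing liquid and be clearly impaired on furfural agar. It is a thinly documented effect with no established cause, so only a direct comparison will tell you whether Penicillium and lactic acid behave similarly.

Use microplates and agar for all 40 strains. Titrate the parent in each, choosing one mildly inhibitory concentration and one that slows it severely but permits recovery. Include acid-free controls and three independent replicates.

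Score the proportion of conidia germinated, the added lag, liquid endpoint inhibition and radial extension separately. Fit extension only after colonies start moving, and divide each mutant's treated-to-untreated rate ratio by the parent's, so that generally slow strains don't mislead you. Pick your six from those reproducibly sensitive in either format, and complement each in the format that exposed it.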